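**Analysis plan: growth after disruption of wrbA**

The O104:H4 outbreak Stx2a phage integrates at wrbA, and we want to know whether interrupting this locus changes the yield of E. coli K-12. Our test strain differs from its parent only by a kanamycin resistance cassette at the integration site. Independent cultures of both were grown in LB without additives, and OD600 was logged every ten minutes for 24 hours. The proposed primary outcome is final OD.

The integration site holds only a resistance cassette, with no Stx2a prophage. When K-12 carries the outbreak prophage or a close relative, normal growth in LB can end in a crash early in stationary phase, apparently from spontaneous induction, making final OD a poor measure of growth. A cassette cannot be induced to lyse cells, so final OD remains our primary outcome and phage qPCR is unnecessary. We will subtract medium blanks, treat each independent culture as one replicate, and report the mutant-to-parent yield ratio with its 95% confidence interval.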